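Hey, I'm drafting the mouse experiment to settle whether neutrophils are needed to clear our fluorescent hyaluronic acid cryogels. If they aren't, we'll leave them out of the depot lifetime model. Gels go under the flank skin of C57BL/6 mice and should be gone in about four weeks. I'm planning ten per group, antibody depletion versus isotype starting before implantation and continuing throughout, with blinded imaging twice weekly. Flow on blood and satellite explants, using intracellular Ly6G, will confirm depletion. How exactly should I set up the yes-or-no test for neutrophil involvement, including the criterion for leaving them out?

Ordinarily, you would read delayed clearance as involvement and overlapping curves as permission to drop neutrophils. Could the curves overlap even if neutrophils do the work? I think that is a real risk here. Ly6G antibody depletion is often incomplete in C57BL/6 mice, the marrow releases immature replacements, and antibodies against a rat reagent can erode its effect well before four weeks. An implant can keep recruiting the survivors, and a reduced population might still provide enough oxidant to break down the gel.

Intracellular Ly6G deals with epitope masking, and explants avoid relying on blood alone, so you should see a rebound if you sample late enough. But even an accurately measured 90 percent reduction only tests whether the remaining tenth is sufficient. Bleaching and imaging bias concern me less, given matched schedules and blinding.

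I would make each mouse's time to half its initial fluorescence the primary endpoint and estimate the ratio of depleted to control on a log scale. Set the margin from what your model can tolerate, perhaps 0.80 to 1.25. Ten per group gives reasonable power for that if variation between mice is around 15 percent, but not at 30. Call involvement supported if the 95 percent interval lies above one, and equivalence if the 90 percent interval fits inside the margin. Anything else is inconclusive.

For exclusion, I would add two requirements. Absolute neutrophil counts in explants must stay suppressed through the period when gels actually disappear, and equivalence must also hold in an independent, profoundly neutropenic model, such as myeloid Mcl1 deletion against littermates.

So the antibody experiment can give you a yes, but probably not a trustworthy no. Omit neutrophils only if both requirements are met, and otherwise keep their contribution as an uncertain term in the lifetime model.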